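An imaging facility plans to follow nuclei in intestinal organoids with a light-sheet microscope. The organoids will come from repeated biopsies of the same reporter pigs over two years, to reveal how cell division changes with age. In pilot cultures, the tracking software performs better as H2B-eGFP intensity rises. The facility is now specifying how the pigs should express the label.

Brightness rises with the amount of histone fusion. Tracking needs only enough contrast, whereas the donor's neurons carry that protein for life. Cultures and newborns reveal only short-term tolerance, so strong CAG expression can pass both checks yet precede severe neurodegeneration at three to five months.

If dose is responsible, which is likely but unproven, expression should be merely sufficient. Therefore insert promoterless IRES-H2B-eGFP into one ACTB allele's 3′ untranslated region. Sharing actin's transcript gives widespread labeling at roughly half the brightness, ample for imaging, in healthy breeders. Verify gait well beyond five months.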